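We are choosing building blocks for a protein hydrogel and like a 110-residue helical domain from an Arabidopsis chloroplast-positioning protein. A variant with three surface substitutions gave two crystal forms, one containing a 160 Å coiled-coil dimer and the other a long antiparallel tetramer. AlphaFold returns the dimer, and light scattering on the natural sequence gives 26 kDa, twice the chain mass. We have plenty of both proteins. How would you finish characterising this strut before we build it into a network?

Above all, measure its length and thickness in solution. Two hairpins bundled together would also weigh 26 kDa but give you half the strut. Because helices can pack in several ways at similar energy, AlphaFold and crystallisation may agree and still miss the solution fold.

1. Repeat the mass measurement on both proteins over a tenfold concentration range. Even surface substitutions can convert a compact dimer into an extended tetramer.

2. Run small-angle X-ray scattering with in-line size exclusion on the natural sequence, at a loading where one species predominates.

3. Calculate the distance distribution, P(r), and read its maximum dimension. At 1.5 Å per residue, expect about 165 Å for straight chains. Something near 80 Å in a highly helical sample suggests folding back.

4. Fit ln[qI(q)] = constant − q²Rc²/2 over the linear region with qRc below about 1.3. Here I is intensity, q = 4π sin(θ)/λ, and Rc is the cross-sectional radius. Two helices typically give 8–9 Å and four give 10–14 Å, although these guides fail for mixtures and globular proteins.

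5. Add any missing residues to each candidate and fit the entire curve. Look for χ² around 1–2, residuals without trends, and the right mass, length and thickness.

6. If the dimer is short and thick, cut your tetramer at its midpoint and connect neighbouring helix ends in one half with short loops. Keep the hydrophobic core intact, then refit.

7. Simulate that model in replicate molecular dynamics runs alongside controls shifted in register by one to eight residues. A plausible packing should hold while the controls drift.

The evidence for this kind of false agreement comes from one protein whose compact fold is still a model, so your strut may well be extended. Steps 3 and 4 will tell you. If your attachment sites depend on exact register or orientation, add crosslinking or mutagenesis.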